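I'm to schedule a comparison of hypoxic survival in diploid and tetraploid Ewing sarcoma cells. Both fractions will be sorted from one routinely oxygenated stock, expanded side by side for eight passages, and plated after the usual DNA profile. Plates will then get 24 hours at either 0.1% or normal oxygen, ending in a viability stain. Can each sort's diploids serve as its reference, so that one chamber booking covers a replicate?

Sorted cells, weeks of growth and a severe stress make me wonder about hidden history. Rat fat remembers its donor's fast in the dish, failing to respond to angiotensin II, probably for want of a signalling protein. The version that matters here is that diploids sorted after severe hypoxia can slowly develop tetraploid-sized nuclei, which spoils them as a reference.

But that requires exposure first and passages afterwards. In my schedule, the sort and all eight passages come before any hypoxia, and the cells are stained as the exposure ends. The diploids arrive at the assay never exposed and already matched for passage.

I'll use them as the reference, and book one chamber day per independent sort, with both fractions going in together.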